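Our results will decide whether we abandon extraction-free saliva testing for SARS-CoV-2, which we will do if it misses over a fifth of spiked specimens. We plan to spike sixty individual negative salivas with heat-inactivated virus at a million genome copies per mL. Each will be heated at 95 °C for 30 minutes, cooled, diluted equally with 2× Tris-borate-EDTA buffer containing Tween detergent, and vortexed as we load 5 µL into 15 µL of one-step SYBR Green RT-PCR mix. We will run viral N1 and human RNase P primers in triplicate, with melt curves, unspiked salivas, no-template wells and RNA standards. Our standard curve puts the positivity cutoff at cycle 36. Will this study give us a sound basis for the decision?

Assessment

A million copies per mL is 1,000 per µL, so after equal dilution each well receives about 2,500 copies. That should cross threshold around cycle 28, leaving eight cycles, or roughly 250-fold, before the cutoff. Random sampling and even a tenfold loss of RNA during heating would not cause misses. A miss would need something close to reaction failure.

The buffer is unlikely to do that. Double-strength TBE contains about 4 mM EDTA, which becomes 0.5 mM in the well, against roughly 3 mM magnesium. Sixty specimens are also enough for a coarse decision. At a true miss rate of a fifth, the standard error is about five percentage points, so rates of 5% and 40% are easily distinguished.

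The saliva itself concerns me more. It makes up an eighth of each reaction, and half an hour at 95 °C leaves coagulated protein, mucus and cell debris. Vortexing during loading puts all that into the pipette. If solids occupy a few percent of the specimen, each well could get tens of times more than it would from cleared liquid. They can inhibit the enzymes and interfere with fluorescence, though laboratories report mixed results on whether this costs detection. Any inhibition compounds. If amplification falls from twofold to 1.6-fold per cycle, a signal due at cycle 28 arrives near 41, using up the whole margin. Donors vary widely, so this could plausibly affect more than twelve of sixty. Triplicates would share the problem, and a failed RNase P reaction would flag it without showing whether it was avoidable. Heating should release much of the viral RNA into the liquid, so removing solids afterwards ought to cost far less than that margin.

As written, the study risks abandoning extraction-free testing over a removable handling problem. I can't be sure the debris will defeat this mix, but the chance is substantial. I would briefly spin an aliquot of each processed specimen, test its supernatant alongside the vortexed version, and abandon the method only if both miss over a fifth.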